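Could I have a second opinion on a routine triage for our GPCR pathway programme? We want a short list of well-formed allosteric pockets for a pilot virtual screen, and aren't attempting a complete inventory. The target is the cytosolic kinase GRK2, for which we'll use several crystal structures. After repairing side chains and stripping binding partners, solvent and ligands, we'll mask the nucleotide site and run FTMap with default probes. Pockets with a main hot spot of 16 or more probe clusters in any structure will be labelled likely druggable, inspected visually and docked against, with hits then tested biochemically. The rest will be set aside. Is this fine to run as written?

Most people would expect this to work as a first pass, since a hot spot with 16 or more probe clusters is the conventional FTMap sign of a site that can bind ligands well. I'll check whether anything about GRK2 would make the resulting list misleading.

It is a fairly large protein, with RH, kinase and PH domains, and FTMap keeps only a limited number of clusters per probe. Those could spread across many crevices, leaving a real pocket below the threshold. However, masking the nucleotide site removes the strongest competitor, and accepting a hit in any structure gives each pocket several chances. Cryptic sites that are closed in every crystal will also be missed. Both losses would matter for an inventory, but you want only a few well-formed pockets.

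False positives would cost you more. Stripping partners such as G beta gamma exposes interfaces, but those are real regulatory surfaces and reasonable places to seek a modulator. Missing loops or rebuilt side chains could create an artificial cavity, and your rule would admit one seen in only a single structure. That is the sort of thing your visual inspection should catch. The problem of probes collecting on surfaces normally buried in lipid, which complicates mapping the receptors themselves, doesn't apply in the same way to a soluble kinase, even one that docks at the membrane.

Finally, a strong hot spot doesn't show that binding will change activity. Your label claims only likely druggability, though, and the biochemical testing addresses function.

None of these risks looks large enough to undermine your purpose, so I'm fairly confident that it is fine to run as written.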